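A hasty reader sees more slow-growing Minute cells in treated fly wing discs and declares a rescue. Yet these cells cover more tissue in females, for unknown reasons, so an excess of female larvae could explain it.

Likewise, a trimmed DNA replication origin can seem more active because the deletion moves its PCR measurement site up a peak of newly copied DNA. Both comparisons change what is sampled along with what is tested.

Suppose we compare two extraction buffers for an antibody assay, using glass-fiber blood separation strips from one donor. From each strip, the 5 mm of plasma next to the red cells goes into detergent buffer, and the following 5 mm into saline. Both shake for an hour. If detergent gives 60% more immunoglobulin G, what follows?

Match the parts:

| Case | Tested | Also changed |
|---|---|---|
| Flies | Treatment | Sex ratio |
| Origins | Deletion | Distance from key motifs |
| Strips | Buffer | Distance from red cells |

Detergent always gets the richer material. The first 5 mm can yield nearly twice the protein per area of the remaining zone, and about 60% more than its immediate neighbor. The reason is unknown. We might therefore adopt a buffer that offers no benefit.

Recovery keeps falling gently farther along, so give each buffer its own replicate strips. Confirm the device's profile, discard the first 5 mm, and extract 5 to 20 mm whole. Normalize strip-wide offsets to total protein within each buffer group only, since normalizing across groups would erase a real gain in overall extraction.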